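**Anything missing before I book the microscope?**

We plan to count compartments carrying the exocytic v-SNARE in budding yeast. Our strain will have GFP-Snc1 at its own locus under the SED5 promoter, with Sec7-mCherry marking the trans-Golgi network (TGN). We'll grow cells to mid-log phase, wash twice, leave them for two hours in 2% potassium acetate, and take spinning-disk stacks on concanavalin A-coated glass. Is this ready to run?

**Best answer**

Your count is meant to cover a job that two closely related proteins share, but you'll see only one of them. Proteins that can replace each other functionally needn't look alike under the microscope, particularly once conditions change. If the labelled one disperses, any compartment holding its unlabelled relative goes uncounted.

Here the unlabelled relative is Snc2, and the two do diverge, for unknown reasons. Snc1 owes its familiar bright pattern largely to overexpression. At your expression level it starts faint, and in acetate it becomes diffuse in over 95% of cells. GFP-Snc2 stays bright on a remodelled TGN. You would report that hardly any compartments carry the v-SNARE while missing the ones that do.

Your red channel might not alert you, either. Starvation lowers the Golgi lipid PI4P and releases some peripheral proteins, including clathrin, so Sec7 would need validating.

I'd change both tags. Put a single GFP on the N-terminus of Snc2, at its own locus under the SED5 promoter. Mark the TGN with Drs2, an integral membrane protein, carrying three C-terminal mCherry copies. Check growing cells for four to six TGN puncta, then expect one to three larger foci in acetate. Score the fraction of cells with foci in each channel, and confirm that Snc2 and Drs2 overlap in your strain.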